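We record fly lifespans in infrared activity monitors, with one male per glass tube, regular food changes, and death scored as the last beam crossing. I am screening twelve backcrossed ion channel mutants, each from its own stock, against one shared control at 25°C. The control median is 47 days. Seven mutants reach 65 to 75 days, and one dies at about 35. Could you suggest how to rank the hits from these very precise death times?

Seven winners against a 47-day control make me suspect the control. Nora virus is common in outwardly healthy stocks, and an infected reference can make unaffected mutants look some 30–60% longer-lived all at once. Your short-lived mutant could likewise just be infected. Individual tubes offer no protection, because each male grew up on food soiled by his own stock. Neither backcrossing nor precise timing removes that history.

Set aside at least two generations for preparation, and work in this order.

1. Test all thirteen stocks for Nora by RT-qPCR, adding Drosophila A, C, and sigma viruses if you can. Choose adults three weeks or older, when Nora is easier to detect. Each run needs a positive control and a host reference gene.
2. If anything is positive, treat all thirteen alike. Give embryos a three-minute soak in 3% bleach, then rinse for one minute in distilled water, twice. Flag sigma-positive lines, since bleach cannot reach inside the egg.
3. Allow bacteria to come back from new food, or supply cultured commensals. Do not condition food with untested flies, including the control, as that could infect the whole panel.
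4. Confirm that descendants are negative before loading monitors. Use clean tubes and transfer tools, and handle these stocks away from the rest. Age spare males with every cohort and test them to catch reinfection.
5. Include a second wild type. Healthy flies can reach medians of about 70–90 days, but sex, diet, and housing may shift your baseline. Note any abdominal bloating before death, which is a warning but not a diagnosis.
6. Collect at least three independent cohorts. Analyze their medians by ANOVA with Dunnett's correction, then rank mutants by their difference from the clean control.

How much life Nora itself costs remains uncertain, and bleach removes other microbes too. Comparing your control before and after cleaning will show whether a removable agent mattered, without naming it. Drop hits that disappear, and take those that persist to rescue or a second allele.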